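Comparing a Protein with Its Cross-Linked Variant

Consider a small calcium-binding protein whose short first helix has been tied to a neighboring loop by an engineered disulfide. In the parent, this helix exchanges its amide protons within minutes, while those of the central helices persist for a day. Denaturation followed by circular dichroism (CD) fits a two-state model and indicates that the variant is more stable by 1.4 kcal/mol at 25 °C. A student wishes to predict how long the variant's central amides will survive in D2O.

She should expect little more than a day. The tenfold slowing given by exp(ΔΔG/RT) is a likely ceiling, because the disulfide secures a helix that opens independently. CD registers that helix too, so a two-state fit can mistake local stabilization for global gain. Since this pattern is sparsely documented, she should measure both proteins on one schedule, adding a few late points. In the EX2 limit, the most protected core amides give the global gain as RT ln(k_parent/k_variant). Early spectra may reveal larger changes beside the disulfide.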